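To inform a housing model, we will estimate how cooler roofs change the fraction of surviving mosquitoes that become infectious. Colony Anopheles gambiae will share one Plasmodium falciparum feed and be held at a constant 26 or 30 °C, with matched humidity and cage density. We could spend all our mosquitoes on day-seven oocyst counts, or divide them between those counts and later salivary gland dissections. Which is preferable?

The first design measures a prerequisite and treats it as the result. That exaggerates success by however much is lost in the remaining steps. Bacillus spores illustrate this: nearly all can keep a plasmid's resistance marker while many, for reasons still unsettled, never display its fluorescent protein.

Oocysts are your resistance marker. They would inflate infectiousness mainly in the hot group, so the model would understate how much cooling favours the parasite.

Take the second design, because thermal losses continue beyond establishment. In this laboratory pairing, practically all oocyst-positive mosquitoes go on to carry gland sporozoites at 26 °C. The share falls away above 28 °C, and is provisionally about 14% at 30 °C. After counting oocysts, dissect 10–60 mosquitoes per group each day until gland prevalence settles. Check fitted conversion against the settled value divided by oocyst prevalence, and supply the model with establishment, conversion and development time as three separate temperature-dependent quantities.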